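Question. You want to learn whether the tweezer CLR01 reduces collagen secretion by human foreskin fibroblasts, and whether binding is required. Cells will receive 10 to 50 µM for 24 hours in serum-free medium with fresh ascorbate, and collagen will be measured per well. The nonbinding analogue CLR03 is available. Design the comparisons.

Model answer. Ascorbate shortage often limits collagen output, but it is supplied here. The harder matter is that an "inactive" reference may have actions of its own, and any that resemble the treatment's are cancelled from the result. In one conditional Atf4 mouse line, the engineered controls already lack the protein, so deletion seems ineffective. Here, injured control cells would secrete less, making real inhibition look weak or nonspecific.

CLR03 is in fact the less well tolerated compound in these conditions, reducing MTT viability above roughly 16.7 µM, while CLR01 spares it at 50 µM. That boundary is approximate, so find each compound's limit by MTT and nuclear counts, requiring 90% of vehicle values. Test binding dependence at shared tolerated doses, such as 5 and 15 µM. Assess higher CLR01 doses against vehicle, with viability measured alongside.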